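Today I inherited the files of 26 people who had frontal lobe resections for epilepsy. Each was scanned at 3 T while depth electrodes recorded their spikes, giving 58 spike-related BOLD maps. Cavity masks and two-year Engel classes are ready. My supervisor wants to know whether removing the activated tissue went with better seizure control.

My instinct is to score each maximum as removed or spared. However, signal loss around contacts may demote the real focus, so "spared" would include people whose important cluster came out and who may well have recovered.

I will screen positive maps (z > 3.1, cluster P < 0.01) using their two highest cluster peaks, requiring 0.0813·z1 + 0.6135·(z1 − z2) > 1. About half should survive.

Then I need four groups. Full concordance puts the peak inside the cavity. Partial concordance puts it outside but within 2 cm, with its cluster overlapping. Partial discordance spares that whole cluster but removes another. Full discordance removes none.

The crucial choice is to put only the two full groups into Fisher's exact test against Engel I–II versus III–IV. The partial groups get their own rows as indeterminate, and I will pool them only as a sensitivity analysis. Only full discordance suggests failure.

Support for this is limited and varies between laboratories, so I must see whether pooling hurts our predictions and whether other thresholds change the groups.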